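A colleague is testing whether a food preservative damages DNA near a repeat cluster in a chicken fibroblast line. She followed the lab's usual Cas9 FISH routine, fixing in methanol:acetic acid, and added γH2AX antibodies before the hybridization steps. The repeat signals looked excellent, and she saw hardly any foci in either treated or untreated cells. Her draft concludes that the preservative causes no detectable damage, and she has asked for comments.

These slides cannot support that conclusion. The acid reached the cells ahead of the antibodies and will have extracted much of the histone. Mild damage can vanish almost entirely this way, and good FISH spots say nothing about protein retention.

She should repeat the exposure and change the order. Fresh cells go into prechilled methanol for 5 minutes at −20°C, followed by PBS and a 1% BSA block. The primary stays on overnight at 4°C and the fluorescent secondary for an hour at room temperature. Fresh 1:1 methanol:acetic acid comes next, for 20 minutes at −20°C, then three PBS washes and FISH. She need not protect the antibodies with formaldehyde, since completed staining survives unaided. Focus numbers should carry through, but weaker contrast and reduced colocalization are possible, so thresholds belong on the finished slides.

Not every lab finds this reliable, and it is unproven in chicken cells. She should confirm that an etoposide series, including a low dose, gives similar counts after the whole procedure and after methanol alone. Only then would a negative result be informative.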